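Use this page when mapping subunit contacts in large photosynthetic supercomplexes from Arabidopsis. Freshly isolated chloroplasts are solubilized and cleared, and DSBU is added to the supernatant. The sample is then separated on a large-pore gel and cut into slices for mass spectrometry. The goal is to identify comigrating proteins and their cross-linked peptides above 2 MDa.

1. Check when the cross-linker goes in. Chloroplasts cross-linked while intact resist mild detergents and call for SDS. Here DSBU follows solubilization, so it cannot hinder extraction.
2. Solubilize with digitonin as usual. No cross-links protect the complexes yet, and SDS would take them apart.
3. Clear the extract and add DSBU to capture the contacts that digitonin has preserved.
4. Run the ordinary blue native gel with Coomassie, which supplies the charge for migration.
5. Analyze the slices, confirming that known subunits travel together before interpreting new contacts.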